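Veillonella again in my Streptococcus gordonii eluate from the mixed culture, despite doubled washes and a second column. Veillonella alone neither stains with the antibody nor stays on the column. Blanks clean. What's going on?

Most likely the Veillonella is riding on the S. gordonii. The two are well known to coaggregate, with Veillonella adhesins binding the streptococcal surface, so capturing one brings down the other. That fits your controls, and explains why extra washes and another column don't help.

To confirm it, Gram stain the eluate and look for small Gram-negative cocci attached to the Gram-positive chains. Then mix washed pure cultures at an OD600 of about 1 in buffered saline containing calcium and magnesium, alongside each alone. Visible flocs within minutes support coaggregation, although small aggregates may need the microscope.

I'd try trypsin first, since it can cut protein links between cells while preserving capture. After antibody and bead binding, wash out any serum, which inhibits it. Resuspend in 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37°C, then load the column. Your antigen may be sensitive, so compare recovery and Veillonella carryover with an untreated half, and shorten the digestion if recovery drops.

If that fails or you need surface proteins intact, screen alternatives in the tube assay. Try 2 to 5 mM EDTA with 0.05% Tween 20, plus hard vortexing or brief bath sonication, checking viability if you need live cells. Lactose at 100 mM and arginine at 50 mM are also worth testing, but inhibition depends on the strains, and many pairs ignore lactose. With these, disperse before labelling, keep whatever works in all the buffers, and load a more dilute suspension to limit reattachment.

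If freshly mixed cultures separate cleanly and only the grown coculture carries over, the cells are more likely trapped in chains and matrix. Harvest earlier and try DNase before any EDTA step, followed by mechanical dispersal.

The fallback depends on what you need. For live S. gordonii, streak on Mitis Salivarius or blood agar in air with 5% CO2, where Veillonella shouldn't form colonies, and restreak twice. For cells straight from the coculture, label the Veillonella separately and flow sort singlets that lack its signal. For RNA or DNA sequencing, I'd accept some carryover and map against both genomes together. Stabilise RNA at harvest, since prolonged separation will change expression.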